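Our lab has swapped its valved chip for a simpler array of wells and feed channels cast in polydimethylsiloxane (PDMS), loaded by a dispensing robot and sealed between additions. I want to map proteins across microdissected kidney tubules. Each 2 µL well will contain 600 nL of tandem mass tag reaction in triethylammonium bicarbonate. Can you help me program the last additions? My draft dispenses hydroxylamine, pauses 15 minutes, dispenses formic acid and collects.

Change the first reagent and the pause. Although the valves are gone, your reactions still sit in PDMS, where hydroxylamine and subsequent formic acid can produce gas bubbles and dark channels. Trapped gas could make the robot collect unevenly. Tris removes residual tag while avoiding this problem, and it requires no change to your bicarbonate buffer.

1. After the hour of labeling, dispense 200 nL of 200 mM Tris, pH 8, to obtain 50 mM.
2. Reseal and shake for 60 minutes so that both mixing and quenching have time to finish.
3. Dispense 800 nL of 10% formic acid, giving 1.6 µL at 5%. If you used acid-cleavable surfactant, warm to 40 °C for 55 minutes.
4. Collect, pool and desalt using C18.

Experience with this problem is limited to one device design, so try the program on an array without tissue. Image the wells after each dispense to verify that they stay clear, and check that a test peptide added after the Tris pause remains unlabeled.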